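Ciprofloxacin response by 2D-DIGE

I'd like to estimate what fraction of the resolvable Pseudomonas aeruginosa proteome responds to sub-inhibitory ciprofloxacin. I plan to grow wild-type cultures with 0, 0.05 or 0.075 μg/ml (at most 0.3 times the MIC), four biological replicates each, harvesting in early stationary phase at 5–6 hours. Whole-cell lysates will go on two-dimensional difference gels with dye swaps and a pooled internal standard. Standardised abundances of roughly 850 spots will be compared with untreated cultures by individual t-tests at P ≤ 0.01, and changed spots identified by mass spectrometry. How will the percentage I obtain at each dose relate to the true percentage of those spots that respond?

Your percentage will probably underestimate the true one substantially, especially at the lower dose, where changes should be smaller.

With four replicates per group and P ≤ 0.01, a spot must shift by roughly 2.5 standard deviations to be detected even half the time. Assuming 15–20% variation between replicates, that is roughly a 1.5-fold change. Most 1.1- to 1.3-fold responses, which are likely under mild drug exposure, will be missed. False positives push the other way, but average at most eight or nine spots, about 1%, and compensate only if very few spots truly respond.

Report the percentage as detectably changed. To estimate the full fraction, add replicates and model the whole P-value distribution.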